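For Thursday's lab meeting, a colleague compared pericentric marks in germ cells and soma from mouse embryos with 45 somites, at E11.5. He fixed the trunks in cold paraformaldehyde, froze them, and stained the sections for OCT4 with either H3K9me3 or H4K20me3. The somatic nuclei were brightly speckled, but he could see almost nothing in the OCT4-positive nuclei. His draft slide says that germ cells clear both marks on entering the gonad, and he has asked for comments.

The conclusion is premature, because routine fixation can produce this picture when both marks are still there. Somatic cells stain normally under those conditions, so they cannot vouch for a negative germ cell. Altered epitope availability is suspected but unproven.

The most useful change is extra fixation on the slide. Fixing less goes in the wrong direction, and citrate retrieval alone can leave H4K20me3 falsely absent in paraffin. He should repeat the work as follows.

1. Fix tissue for three hours in ice-cold 4% paraformaldehyde. Keep using cryosections, since H3K9me3 is unreliable in paraffin.
2. Thaw the slides and remove the embedding medium with PBS.
3. **Post-fix for 30 minutes at 37 °C**, for which 4% paraformaldehyde is reasonable, and rinse briefly in PBS. Give a companion slide ten minutes at room temperature, which is too little and will expose the dependence on fixation.
4. Omit heat retrieval. Block for 30 minutes at room temperature in PBS with 2% BSA and 5% donkey serum.
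5. Apply antibodies to the mark and OCT4 overnight at 4 °C, followed by fluorescent secondaries and DAPI.
6. Confirm with nuclear spreads. Digest fresh, pooled gonadal regions in a trypsin-like enzyme for six minutes at 37 °C and wash in PBS with 5% serum. Dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain.
7. With imaging settings held constant, compare mean intensities between cell types in whole nuclei and in above-background regions overlapping dense DAPI. Faint DAPI foci do not demonstrate loss, because germ cell pericentromeres cluster less.

He should expect somewhat reduced H3K9me3 and clearly reduced but detectable H4K20me3. The support from sections is limited and qualitative, so his own spreads matter. He can claim clearance only if both preparations show it.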